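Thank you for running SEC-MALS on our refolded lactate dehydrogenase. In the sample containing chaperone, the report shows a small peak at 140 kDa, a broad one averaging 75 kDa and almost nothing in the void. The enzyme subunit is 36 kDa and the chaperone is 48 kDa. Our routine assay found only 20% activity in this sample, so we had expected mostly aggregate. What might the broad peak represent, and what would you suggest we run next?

My best guess is that the broad peak contains one LDH subunit bound to one chaperone (84 kDa), overlapping or exchanging with free chaperone (48 kDa). The small 140 kDa peak fits the tetramer (144 kDa) and could account for your 20% activity. Much of the enzyme would then be soluble but unassembled.

LDH dimers (72 kDa) are the main alternative, followed by self-associating chaperone. MALS averages the masses of whatever elutes together, so 75 kDa alone cannot distinguish these.

I would repeat the run, collect fractions across both peaks for SDS-PAGE and activity, and run chaperone alone and native LDH alone at matching concentrations. Chaperone that elutes earlier than it does alone, together with LDH, supports a complex. If its position is unchanged, LDH dimers become more likely. Check the recovered protein against the amount loaded as well, because aggregates can be lost on the filter or column without appearing in the void. If the result is ambiguous, mild crosslinking followed by blotting for each protein can catch a complex that dissociates during the run.

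Also record your routine assay for 30 to 60 minutes, with little enough enzyme that substrate and NADH last. Bound subunits may be nearly folded and assemble only after a lag on dilution, so 20% could understate refolding. Your pair may not behave this way, but if the reaction speeds up, calculate yield from the steepest linear segment relative to native LDH.

If it is a complex, try less chaperone, or remove it after refolding, and follow activity for several hours. Adding NADH may also help by stabilising assembled enzyme. If dimers dominate, try a longer incubation at a moderately higher LDH concentration.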